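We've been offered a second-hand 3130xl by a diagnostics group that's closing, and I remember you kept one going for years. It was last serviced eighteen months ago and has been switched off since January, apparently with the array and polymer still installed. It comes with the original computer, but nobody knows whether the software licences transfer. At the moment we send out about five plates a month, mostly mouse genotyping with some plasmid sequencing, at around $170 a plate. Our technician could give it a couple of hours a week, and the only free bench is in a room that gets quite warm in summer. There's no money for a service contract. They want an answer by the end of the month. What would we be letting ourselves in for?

I'd decline. You spend about $10,000 a year now, and polymer, arrays, standards and sequencing reagents would eat much of that, especially as consumables age at five plates a month.

Expect dried polymer, a replacement array and possibly pump repairs before the first run. The argon laser could cost thousands to replace, the platform is discontinued, and the computer and licences are further gambles. A warm room makes sizing unreliable, and routine care alone would use your technician's two hours.

If turnaround makes it tempting, accept only with written licence confirmation, air conditioning and a successful size standard run before the deadline. Otherwise, get a competing service quote and try whole-plasmid sequencing or moving simple genotyping to gels or qPCR.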